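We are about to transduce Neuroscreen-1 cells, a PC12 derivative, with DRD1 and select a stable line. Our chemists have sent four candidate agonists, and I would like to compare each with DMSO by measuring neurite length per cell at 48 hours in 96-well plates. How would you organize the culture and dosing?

Expect neurites even in DMSO, apparently because the cells' own dopamine activates D1. This persists after selection and could mask your candidates.

Keep 10 µM haloperidol present from transduction through plating to block the receptor. Wash it away thoroughly the next day, then dose in medium containing 10 µM reserpine to deplete dopamine. Leave reserpine in throughout, including in the DMSO wells, and subtract their outgrowth from each candidate's.

These concentrations rest on one line, so first confirm that your baseline is low and that 10 µM SKF81297 restores growth under reserpine.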